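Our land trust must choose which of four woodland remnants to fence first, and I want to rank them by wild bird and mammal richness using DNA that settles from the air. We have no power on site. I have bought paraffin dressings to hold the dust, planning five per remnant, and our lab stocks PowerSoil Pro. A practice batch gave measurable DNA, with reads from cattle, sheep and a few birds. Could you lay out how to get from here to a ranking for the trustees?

Change the collector and kit first, because a ranking built on sparse detections will mostly reflect chance. Use dry sterile cotton gauze with DNeasy Blood & Tissue. Grease holds dust, but the catch must also extract and amplify. Expect paraffin to give roughly half the taxa at best. Cotton can lose most of its advantage with another kit, and bead-beating kits such as yours do poorly. Your livestock reads are little reassurance, since weak workflows find those too.

1. Mount cotton squares, about 7.5 cm across, on decontaminated steel rings, open to falling and windblown particles.
2. Hang more than twelve per remnant from branches for the same two days. Five may miss half of what a dozen would find. Include field blanks, and freeze everything at −20°C.
3. Extract each square whole, lysing for one hour without bead beating. Elute twice with 50 µL, incubating for five minutes before the first spin.
4. Amplify with a mammal primer pair plus human blocker, and separately with a general vertebrate pair, since each finds taxa the other misses. Start at 40 cycles, adjust until bands are clean and correctly sized, and pool triplicates.
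5. Sequence, assign taxa, check the blanks, and list domestic animals separately.
6. For each remnant, calculate wild taxa per collector and plot cumulative wild taxa against collector number. Add collectors while the curves climb. DNA concentration is no guide to richness.
7. Rank the remnants at equal collector numbers, reporting close results as unresolved. Tell the trustees that an undetected species may still be present.

The evidence for this pairing is narrow, and collector size and mounting may explain some of its advantage. You can check it in your woodland by hanging equal-sized cotton and paraffin squares together and assigning kits at random.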